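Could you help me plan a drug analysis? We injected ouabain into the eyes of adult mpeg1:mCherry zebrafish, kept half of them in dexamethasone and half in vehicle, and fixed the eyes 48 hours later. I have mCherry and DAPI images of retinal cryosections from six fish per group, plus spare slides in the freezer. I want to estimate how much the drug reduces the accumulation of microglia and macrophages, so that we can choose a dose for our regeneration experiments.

Recount before estimating the drug effect. Although mCherry marks essentially all leukocytes in healthy retina, it misses many apparent macrophages at 48 hours, so a change in reporter expression could pass for a change in cell number.

Stain the spare slides for L-plastin and count every intact nucleus surrounded by labelled cytoplasm, whether red or not, per 100 µm of retina. In both groups, check neighbouring sections with Mpx for neutrophils and H&E for macrophage morphology. Subtract neutrophils if they are common, then compare treatments using one mean per fish.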